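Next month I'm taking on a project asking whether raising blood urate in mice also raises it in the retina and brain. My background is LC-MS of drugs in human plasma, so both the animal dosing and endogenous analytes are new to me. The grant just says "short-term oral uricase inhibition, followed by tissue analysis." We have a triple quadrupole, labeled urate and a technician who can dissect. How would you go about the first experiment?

I'd first establish that dosing raises plasma urate. The grant almost certainly means potassium oxonate. In ICR mice, one to three days of gavage can leave urate near baseline at four hours, probably because inhibition is incomplete. Labs differ, so pilot it with and without the urate precursor inosine.

With animal approval in place, compare vehicle, oxonate, inosine and both, each at 1.5 g/kg, gavaged evening and next morning in fresh 0.5% carboxymethylcellulose at 10 mL/kg. Collect plasma and tissues at one, two and four hours, using four mice per group and time, and look for roughly doubled plasma urate.

- Bleed under brief anesthesia, chill and spin immediately. Avoid CO2, since hypoxia and standing blood both generate urate.
- Perfuse briefly with cold saline, because residual blood can mimic tissue uptake. Freeze tissues quickly at a consistent interval, pooling both retinas.
- Homogenize in cold 80% methanol containing labeled urate and a xanthine oxidase inhibitor.
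- Use HILIC with negative electrospray, monitoring m/z 167 to 124. Include hypoxanthine and xanthine to flag ischemia, though inosine can also raise them.
- You have no blank matrix, so calibrate in a surrogate and check parallelism by standard addition. Dissolve urate stocks fresh in dilute alkali.

Practice on spare tissue first to confirm retinal sensitivity. If plasma barely rises, try 300 mg/kg oxonate intraperitoneally. If plasma rises but tissues don't, try one to two weeks of 2% dietary oxonate, verifying plasma levels and kidney function, because a short pulse may barely cross the brain and retinal barriers.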